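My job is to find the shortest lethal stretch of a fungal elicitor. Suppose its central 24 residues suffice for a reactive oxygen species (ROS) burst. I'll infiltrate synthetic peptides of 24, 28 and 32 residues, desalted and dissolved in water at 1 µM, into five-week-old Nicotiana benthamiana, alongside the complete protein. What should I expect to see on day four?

Chemical scorching is unlikely to confuse the scores, since these peptides are desalted, dilute and free of organic solvent.

However, my test samples differ from my positive control in two ways. They contain less sequence, and they are no longer attached to a protein. A detached piece may hold everything needed for recognition and still fail to produce the full response. It might break down sooner or adopt the wrong shape, though neither explanation has been tested here.

So I shouldn't be surprised if the complete protein kills and all three peptide patches stay green. I would be tempted to say that death needs more than 32 residues, or a second epitope, when the central 24 might be enough. The evidence comes from one elicitor family, so I can't be certain that mine will behave this way.

Still, a free peptide can trigger ROS without visible death while the same segment kills as a fusion to His-tagged maltose-binding protein (MBP). I'll express my three segments and shorter truncations behind His-MBP, purify them on nickel resin and leave the carrier on. They'll go in at 1 µM, provided that is well above the full-length protein's half-maximal dose, with MBP alone and the full-length fusion on every leaf. The free 24-mer will go beside its exact fusion counterpart to show whether format matters, and I'll read the death boundary from the fusions.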